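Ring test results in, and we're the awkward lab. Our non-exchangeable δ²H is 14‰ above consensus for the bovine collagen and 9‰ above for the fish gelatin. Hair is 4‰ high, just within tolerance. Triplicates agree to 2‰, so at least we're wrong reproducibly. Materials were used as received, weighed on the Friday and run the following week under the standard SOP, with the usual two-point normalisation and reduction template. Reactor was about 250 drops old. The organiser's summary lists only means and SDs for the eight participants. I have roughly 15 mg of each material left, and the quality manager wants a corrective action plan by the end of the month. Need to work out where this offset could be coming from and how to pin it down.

My best bet is the exchangeable hydrogen correction, since the offset is reproducible and varies by material. Retained moisture comes next. My plan, in order:

1. I'll audit the template's exchangeable fractions, water values and assigned standard values, since keratin-based corrections won't transfer cleanly to collagen. Collagen's familiar 17–25% comes mostly from offline equilibration and could overcorrect if we equilibrate online under vacuum at 60°C, where it can be nearer 6%. I'll also ask the organiser how the others equilibrated, dried and calibrated.
2. I'll compare SOP triplicates with ones vacuum-dried at 60°C for several days alongside standards, then loaded straight into a purged autosampler. A shift towards consensus means tightening our drying.
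3. I'll run two-water triplicates to replace assumed exchangeable fractions with measured ones, since that lower figure doesn't hold in every lab.
4. If the offset survives, I'll try fresh chromium packing, since glassy carbon gives incomplete hydrogen yields from proteins.

At 0.35 mg each, that uses about 5 mg per material, leaving enough to verify the fix and send a split elsewhere. The corrective plan will also add a routine collagen control.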